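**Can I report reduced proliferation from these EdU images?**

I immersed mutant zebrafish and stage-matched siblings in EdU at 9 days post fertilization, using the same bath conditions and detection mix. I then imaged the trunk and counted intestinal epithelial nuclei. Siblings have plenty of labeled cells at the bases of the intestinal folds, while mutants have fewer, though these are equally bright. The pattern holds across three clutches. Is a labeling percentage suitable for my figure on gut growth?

**Top answer**

Yes, the ordinary EdU labeling index suits this experiment.

The known concern at this age involves germ cells, which can multiply yet stay unlabeled after immersion, even when nearby somatic tissue is bright. For those cells, you would use tyramide-amplified phospho-histone H3 and include nucleus-wide staining. The evidence is mixed between labs, so anyone studying the germline should check EdU against rising wild-type germ cell counts.

You are counting intestinal epithelium, and your siblings show that this very cell type labels under your conditions. There is no reason to change assays.

Choose the same stretch of intestine in every fish, conceal the genotypes, and apply one intensity threshold. Count each nucleus once, then calculate 100 × EdU-positive epithelial nuclei / all epithelial nuclei. The denominator matters because a smaller gut could have fewer labeled cells with an unchanged percentage.

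Plot one point per larva and account for clutch in the comparison. If the percentage is lower in mutants, report that a smaller share of their intestinal epithelium labeled during the exposure, consistent with reduced proliferation.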